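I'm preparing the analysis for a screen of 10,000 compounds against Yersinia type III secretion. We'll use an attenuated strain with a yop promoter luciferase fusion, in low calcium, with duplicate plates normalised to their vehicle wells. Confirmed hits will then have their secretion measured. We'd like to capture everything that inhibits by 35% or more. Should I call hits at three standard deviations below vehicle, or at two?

Either choice assumes that a signal some steps removed from the target falls in proportion to it. Many pathways give their maximum output on much less than their maximum input, so partial damage never reaches the detector. A bacterial sensor kinase can lose much of its activity through mutation and still control its reporter normally. It takes a direct phosphorylation assay to show the loss.

In your screen, secretion is the hidden activity. It influences the promoter through feedback that seems, on limited evidence, to respond only beyond about 70% inhibition. Your hit list would favour strong blockers and suggest that moderate ones are rarer than they are.

A compound that reduces secretion by 30–50% can give no reporter shift at all, so moving to two standard deviations is unlikely to retrieve it. Make secretion the primary measurement for all 10,000. Use a YopM–β-lactamase fusion, incubate supernatants with nitrocefin for 30 minutes, and read absorbance at 490 nm. Have your script account for cell density and scale each well between vehicle, at zero inhibition, and a secretion-null mutant, at complete inhibition. Derive the cutoff from those replicates, aiming to detect about 30%, and advance reproducible hits even if their luminescence is normal.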